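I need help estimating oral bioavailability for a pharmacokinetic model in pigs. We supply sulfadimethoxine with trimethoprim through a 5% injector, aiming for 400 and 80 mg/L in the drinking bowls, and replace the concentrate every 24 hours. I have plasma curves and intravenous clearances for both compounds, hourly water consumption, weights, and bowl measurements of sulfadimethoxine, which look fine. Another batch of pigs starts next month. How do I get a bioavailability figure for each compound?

Most people would divide the bowl sulfadimethoxine by five and feed that into the model as trimethoprim. But trimethoprim can reach the bowls at only a few percent of target while its partner arrives normally, even from fresh, homogeneous-looking concentrate with organic diluent. If a tenth of the assumed dose arrives, your bioavailability will be ten times too low, and you will blame the pig for a loss in the plumbing.

Use the next batch to measure the input. Step 3 matters most.

1. Divide the targets by the pump fraction. At 0.05, your concentrate needs 8 g/L of sulfadimethoxine and 1.6 g/L of trimethoprim. Published solubility only flags risk, as delivery can be lower than saturation would predict.

2. Hold some concentrate for the full 24 hours, using the farm's water and temperatures. A brief visual check is insufficient.

3. Assay both compounds in the concentrate and several bowls, before every replacement and about 1, 4, 8 and 12 hours later.

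4. Express results as fractions of target. Both may be low while the lines fill, which can take 12 hours. A lasting deficit in one means selective loss, and comparing concentrate with bowls locates it.

5. If delivery is poor, try weaker concentrate at a higher pump fraction, or another formulation, and repeat the assays.

6. Sum bowl concentration (mg/L) times consumption (L/kg) to get each daily dose. With plasma from the same pigs at steady state, and assuming linear kinetics, bioavailability is clearance × 24-hour area under the curve ÷ daily dose.

7. Look for deposits daily. Flush afterwards and continue sampling, because trimethoprim can persist for three days or more.

For the existing batch, list trimethoprim dose and bioavailability as "not determined", with a footnote that intake may have been far below the stated nominal dose. Evidence on the size of these losses is too narrow to support a correction factor.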